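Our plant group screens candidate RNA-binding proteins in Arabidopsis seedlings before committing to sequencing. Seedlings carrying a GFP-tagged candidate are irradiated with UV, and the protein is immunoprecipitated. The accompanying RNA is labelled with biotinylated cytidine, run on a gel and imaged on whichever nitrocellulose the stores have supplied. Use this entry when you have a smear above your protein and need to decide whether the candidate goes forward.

Nitrocellulose can hold RNA that was never crosslinked, and products differ in how much they hold. A smear alone therefore cannot establish crosslinking.

1. Process equal masses of irradiated and unirradiated seedlings side by side, because the second sample reveals what appears without UV.
2. Transfer both to the product intended for libraries, since results may not carry across brands.
3. Measure the excision region at one unsaturated exposure and subtract local background. Unirradiated divided by irradiated signal approximates the UV-independent share.
4. Investigate shares above roughly a fifth. Just under a tenth is typical, but these guides rest on limited evidence and may differ in plants. Control signal that drops on another product implicates the membrane, whereas two faint lanes suggest poor crosslinking or recovery.
5. Search input libraries for foreign sequences separately, because a less contaminated membrane can retain more seedling RNA.
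6. Before discarding anything, sequence from both products, since visible background seldom alters input-normalized profiles much. Compare fold-enrichment, significant peaks, and repetitive and abundant RNAs, using replicate agreement as the standard.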